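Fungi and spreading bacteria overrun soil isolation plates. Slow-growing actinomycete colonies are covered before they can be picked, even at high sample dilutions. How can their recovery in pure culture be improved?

Dry the soil and plate it on lean, selective agar, because dilution alone removes actinomycetes as fast as their competitors.

- Air-dry soil for a week, then heat a suspension at 55 °C for six minutes to reduce vegetative bacteria.
- Use humic acid vitamin or starch casein agar with cycloheximide and nystatin (50 µg/mL each) against fungi, plus nalidixic acid (20 µg/mL) against Gram-negative spreaders. Add these after autoclaving, handling toxic cycloheximide carefully.
- Dry the plates well, since surface moisture encourages swarming.
- Incubate at 28 °C for up to four weeks. Pick tough, embedded colonies early under a dissecting microscope and restreak on ISP2.

If Bacillus still dominates, inoculate a 0.22 µm cellulose ester membrane laid on the agar and remove it after four days. Actinomycete hyphae grow through, leaving competitors on top.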